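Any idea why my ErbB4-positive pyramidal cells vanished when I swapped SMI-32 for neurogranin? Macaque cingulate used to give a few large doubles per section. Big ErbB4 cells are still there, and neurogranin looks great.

My best bet is that the doubles were large interneurons. SMI-32 recognizes nonphosphorylated neurofilament, which is abundant in many pyramidal cells but also occurs in some large multipolar cells, probably interneurons. Cortical ErbB4 is overwhelmingly in interneurons, including in macaque, so these few cells could account for all your doubles. Neurogranin is much more selective for excitatory cells. Keeping the big ErbB4 cells while losing the doubles is just what that predicts.

The quickest check is to stain ErbB4, SMI-32 and parvalbumin together on a neighboring section, then take confocal stacks through the doubles at about 0.5 micron steps. Use your original ErbB4 antibody and protocol if host species allow, since weaker staining can hide overlap. There are three outcomes worth considering, likeliest first:

- If the doubles contain parvalbumin and are multipolar, with no dominant apical dendrite, they are probably basket cells. Reclassify them and keep neurogranin as your pyramidal marker.
- If the signals separate in single planes, you were seeing ErbB4 cells or processes lying against SMI-32 neurons. Score from stacks, requiring both labels within the same cell, traced to one DAPI nucleus.
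- If the overlap is granular and appears in several channels, suspect lipofuscin, which is plentiful in large adult monkey neurons. It will also show in a section without primaries, and Sudan Black or TrueBlack should suppress it. Scan sequentially too, so bright SMI-32 cannot bleed through.

If convincing doubles lack parvalbumin, try GAD67 or GABA, bearing in mind that somatic GAD67 can be faint and GABA staining depends on fixation. For any that really look pyramidal, check neurogranin in those same cells, since good staining overall doesn't guarantee that every pyramidal cell labels. The fallback is in situ hybridization for ERBB4, GAD1 and SLC17A7, which I would want before claiming pyramidal expression.

Before using more tissue, reopen your old images and look for a thick apical dendrite heading toward the pia on each double. Soma size alone is misleading, because large basket cells can rival their pyramidal neighbors. Until you've checked, call them "large SMI-32-positive neurons of undetermined type" and avoid even "putatively pyramidal." Several similar radiating dendrites, together with your neurogranin result, would justify "multipolar neurons, probably interneurons."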